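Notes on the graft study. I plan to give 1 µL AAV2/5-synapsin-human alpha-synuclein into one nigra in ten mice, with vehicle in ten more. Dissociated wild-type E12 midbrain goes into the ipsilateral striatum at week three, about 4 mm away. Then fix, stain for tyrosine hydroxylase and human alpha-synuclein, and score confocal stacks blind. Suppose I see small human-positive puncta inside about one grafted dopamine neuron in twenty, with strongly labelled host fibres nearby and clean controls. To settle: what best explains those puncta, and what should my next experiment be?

Could the vector have transduced the graft? That would require infectious particles to remain available three weeks after a small injection about 4 mm away, by which time little free vector should be left. Synapsin-driven expression should also fill cell bodies and neurites, as it does in the host, so small isolated puncta fit it poorly. Labelled host fibres provide a ready source of protein, and wild-type grafts have no human gene of their own.

The best explanation is host-to-graft transfer of alpha-synuclein protein. Next I'll test whether it seeds aggregation, using species-specific antibodies at several survival times to look for mouse alpha-synuclein accumulating around the human puncta.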